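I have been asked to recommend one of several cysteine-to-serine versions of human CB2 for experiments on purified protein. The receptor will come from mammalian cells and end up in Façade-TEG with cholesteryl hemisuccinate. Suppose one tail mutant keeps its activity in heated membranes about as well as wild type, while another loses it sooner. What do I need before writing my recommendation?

A quick vote for the first mutant could hand over the less stable protein. Changing CB2's palmitoylated tail cysteine to serine leaves membrane stability almost untouched but greatly weakens the receptor in this detergent. A nearby substitution looks worse in membranes and does little harm after purification.

Why should the first defect appear only in detergent? Loss of the palmitate is a likely reason, although the new side chain might instead weaken packing in a way the bilayer hides. My choice doesn't depend on settling that, because either way I need the construct that survives in detergent.

I can find it by purifying every candidate, including the apparent losers, alongside wild type. With CP-55,940 at 10 μM, I'll incubate at 42 °C, chill aliquots at intervals, and calculate the share of initial G protein activation left. Membranes from the same cells, given the same ligand, heating and assay, will show whether any standing against wild type shifts more than replicates vary. My recommendation will go to the most durable purified mutant.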